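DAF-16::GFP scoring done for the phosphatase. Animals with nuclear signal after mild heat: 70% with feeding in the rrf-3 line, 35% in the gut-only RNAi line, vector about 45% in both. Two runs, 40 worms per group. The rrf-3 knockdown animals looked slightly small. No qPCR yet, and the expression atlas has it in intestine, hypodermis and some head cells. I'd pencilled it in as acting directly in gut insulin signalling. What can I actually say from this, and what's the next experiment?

You can say that knockdown in rrf-3 increased nuclear DAF-16::GFP after mild heat in two preliminary runs. You can't yet place the effect in the gut or call it direct. The gut-only line showed no increase, and 35% against 45% is well within noise at this scale.

The phosphatase may act elsewhere, with hypodermis a good candidate, or knockdown may simply be weaker in the gut-only line. The small size also raises the possibility of developmental delay or general stress, either of which could shift DAF-16.

I'd next repeat the tissue comparison with knockdown controls, then take on the pathway question.

1. Run both lines, plus the reporter in a wild-type background, on vector, the phosphatase clone, daf-2 RNAi and gfp RNAi. Loss of intestinal GFP shows that gut RNAi works, while daf-2 checks that the localisation assay responds. Score intestinal nuclei blind in three independent runs of about 40 worms, with and without heat. Keep time on the slide short and fixed, because mounting itself drives DAF-16 into nuclei.

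2. Match animals by developmental stage and include feeding from L4. An effect in normally sized adults would argue against a growth defect as the cause.

3. Check target knockdown. Whole-worm qPCR is fine for rrf-3, but other tissues can hide depletion in the gut-only line, so use dissected intestines or smFISH there. Confirm the phenotype with a non-overlapping clone as well.

4. Start crossing the reporter into a hypodermis-specific RNAi line. If that reproduces the intestinal response, you have evidence for signalling between tissues. If neither tissue does despite good knockdown, consider neurons or a requirement in several tissues, best tested with a degron allele.

If the gut-only or wild-type line shows a reproducible decrease, follow it up. Effects in an enhanced strain occasionally reverse outside it, possibly through knockdown depth or the tissues reached. Dilute the clone with vector bacteria in rrf-3: a switch to a decrease points to depth, and otherwise compare gut with neuronal knockdown. Check a mutant or degron before assigning a direction.

Once you know the tissue, ask whether the effect survives loss of daf-18, which suppresses the effects of reduced signalling at DAF-2 or AGE-1. Directness would still need biochemical evidence. For now, I'd change the pencilled note to "candidate regulator of DAF-16 localisation, site of action unresolved".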